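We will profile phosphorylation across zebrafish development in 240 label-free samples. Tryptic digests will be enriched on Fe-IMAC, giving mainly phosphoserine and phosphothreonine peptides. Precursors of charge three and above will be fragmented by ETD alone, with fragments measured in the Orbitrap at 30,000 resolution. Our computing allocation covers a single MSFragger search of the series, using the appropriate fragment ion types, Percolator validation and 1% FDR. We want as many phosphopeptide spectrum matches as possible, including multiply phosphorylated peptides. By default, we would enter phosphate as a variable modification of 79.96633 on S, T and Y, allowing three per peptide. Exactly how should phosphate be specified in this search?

The specification depends on whether the fragment ions still carry phosphate. A conventional variable modification adds its mass to the precursor and to every fragment containing the modified residue. A labile mass offset instead allows the precursor to carry the mass while fragments are matched without it, or with a remainder mass.

Phosphoserine and phosphothreonine readily lose phosphoric acid, about 97.977 Da, under collisional activation, so a labile or hybrid search can recover extra matches from CID or HCD data. Here, however, fragmentation is by ETD alone. Electron transfer cleaves the backbone N–Cα bond to give c and z-type ions while largely leaving phosphate on the side chain, and there is no supplemental collisional activation to drive its loss. The informative fragments will therefore carry the full 79.96633 Da for each phosphate they contain. Searching for stripped fragments would discard that evidence, while adding them as alternatives would mostly provide more opportunities for random matches.

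Multiply phosphorylated peptides point the same way. Variable modifications place each phosphate on its own residue and predict the stepwise shifts along the fragment ladder, which a single summed offset cannot do. Raising the limit beyond three might recover a few heavily modified peptides, but these are normally a small minority of tryptic identifications, and the combinatorial expansion would cost both computing time and sensitivity at 1% FDR. Including tyrosine enlarges the search only moderately and lets genuine phosphotyrosine peptides match correctly. Poor ETD of doubly charged precursors is already avoided by the charge selection, and 30,000 resolution is adequate for these fragments.

There is little risk that the default sacrifices an appreciable number of matches. Phosphate should be entered as a variable modification of +79.96633 on S, T and Y, up to three per peptide, and searched with c and z-type ions, with labile mode off and no phosphate mass offsets or neutral losses.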